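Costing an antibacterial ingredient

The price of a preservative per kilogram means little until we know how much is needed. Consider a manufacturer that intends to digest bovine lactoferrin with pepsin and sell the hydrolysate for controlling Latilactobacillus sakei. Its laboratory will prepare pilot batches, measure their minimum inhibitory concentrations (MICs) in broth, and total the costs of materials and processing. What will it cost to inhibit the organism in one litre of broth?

The calculation is simple: cost per litre inhibited = MIC in grams per litre × cost per gram of hydrolysate. Both terms must use the same mass basis, such as starting protein.

The MIC, however, can depend heavily on how digestion ends. For at least one strain of L. sakei, a heat-stopped hydrolysate is about twentyfold less potent than one stopped by raising the pH. Since cost scales with MIC, the customary 15 min at 80 °C can make a dose about twenty times as expensive, dwarfing a modest discount on lactoferrin.

Prepare the pilot batches with 5% (w/v) lactoferrin at pH 3.0, adding porcine pepsin at 3% of the protein mass. After 4 h at 37 °C, gradually add 1 M NaOH to pH 8.0, where pepsin is inactive. Account for the added volume, and run an enzyme and salt blank because the adjustment creates salt.

Cost intact lactoferrin too, since even this hydrolysate only equals it against L. sakei. The manufacturer should base its estimate on the measured MICs of whole, pH-stopped batches.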